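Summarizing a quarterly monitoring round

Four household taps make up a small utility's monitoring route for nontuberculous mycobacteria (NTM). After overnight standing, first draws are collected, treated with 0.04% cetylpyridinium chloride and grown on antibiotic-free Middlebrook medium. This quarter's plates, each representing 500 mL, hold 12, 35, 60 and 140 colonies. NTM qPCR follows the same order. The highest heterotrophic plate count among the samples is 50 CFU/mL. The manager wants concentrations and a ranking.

Before converting selective plate counts, consider how much competing growth the treatment had to suppress. Where standing water has built up several thousand heterotrophs per milliliter, enough can survive to outnumber NTM many times over. Rankings then depend on scaling each count by its identified NTM fraction, and a parallel trend in qPCR offers no protection.

On this route, no sample exceeds 50 heterotrophic CFU/mL. In treated water with so little background, most colonies are normally NTM, and adjustment seldom changes much. Background levels are only approximate guides, but these samples sit comfortably at the clean end, so the standard reading is appropriate.

Divide each count by the original water volume represented on its plate, here 0.5 L. The four taps give 24, 70, 120 and 280 presumptive CFU/L, and all the plates fall within the working range of 1–300 colonies. Rank the household at 280 CFU/L highest and the others in descending order. List the heterotrophic counts beside the results, and carry out the laboratory's usual colony identification as in any other quarter.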